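Anyone making protein in bacteria would assume that a T7 plasmid is silent without T7 polymerase. However, a high-copy one can exceed a scarce protein's natural level, possibly because the host polymerase transcribes it instead.

Similarly, a tetracycline-regulated cassette that shuts off in E. coli can be nearly fully active in Pseudomonas putida without inducer, perhaps through repressor shortage. Both are called "off" on the strength of their design.

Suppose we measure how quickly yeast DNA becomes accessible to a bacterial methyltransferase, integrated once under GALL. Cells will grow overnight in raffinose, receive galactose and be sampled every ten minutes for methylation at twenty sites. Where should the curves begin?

This plan also assumes a zero, and unnoticed activity raises any baseline that can record it.

| Case | Assumed off because | Actual state |
|---|---|---|
| T7 plasmid | Polymerase is missing | Useful expression |
| Tet cassette | Inducer is missing | Nearly full expression |
| GALL | Galactose is missing | Low, continuous expression |

The curves will probably begin above zero, and old methylation could be read as rapid access.

Learn the specific fact: GALL has about 2% of GAL1's induced strength but greater leak in raffinose. The probable reason is a broken pair of Gal4 sites, which prevents complete Gal80 repression. Rank promoters in raffinose using stable single-copy reporters, minus autofluorescence. Start with full-length GAL1, and measure methylation before induction in the finished strain.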